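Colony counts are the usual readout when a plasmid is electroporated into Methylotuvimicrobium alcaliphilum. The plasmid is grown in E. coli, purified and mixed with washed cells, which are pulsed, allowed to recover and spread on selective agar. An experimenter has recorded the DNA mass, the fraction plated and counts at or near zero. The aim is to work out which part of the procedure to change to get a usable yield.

Prepare the plasmid in Dam⁺ Dcm⁺ E. coli, such as TOP10, before changing anything else. The reason follows from what a colony requires.

A cell must survive the pulse and take up DNA, that DNA must stay intact, and the plasmid must establish itself. Approximately, the count is proportional to DNA mass × fraction plated × cell survival × uptake × DNA persistence × establishment. Calculating colonies / (micrograms of DNA × fraction plated) therefore measures the last four factors together.

Voltage and washing chiefly affect survival and uptake. If another factor is nearly zero, improving those two achieves little. DNA from hosts lacking Dcm, with or without Dam, appears to create such a bottleneck, possibly because unmethylated sites are cut. The mechanism is unproven and the evidence slim, but you can compare equal masses from hosts with both marks, Dam only and neither.

With the source fixed, optimize the pulse alongside known-vector and no-DNA controls. Establishment remains a separate factor: the native plasmid may hinder IncP vectors even after conjugation, so persistent low yields justify trying a cured recipient.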